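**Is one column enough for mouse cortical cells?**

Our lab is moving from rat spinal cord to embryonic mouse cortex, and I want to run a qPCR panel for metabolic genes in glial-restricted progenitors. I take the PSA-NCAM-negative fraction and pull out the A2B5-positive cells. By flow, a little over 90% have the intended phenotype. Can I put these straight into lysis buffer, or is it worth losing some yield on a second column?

**Best answer:** Stain some for βIII-tubulin before deciding anything. In the corresponding rat tissue at E15, only about one selected cell in five is non-neuronal, because postmitotic neurons have that same surface phenotype. A second column simply captures them again, and your flow percentage counts them as successes.

If your fresh cells contain no neurons, go ahead and lyse. Otherwise, put them on fibronectin/laminin at 37°C in DMEM/F12 plus N2-type supplements and 10 ng/mL bFGF, without serum. Give them about a week, split them twice, and throw away anything unattached. Rat neurons stick less well and survive poorly under these conditions, leaving the progenitors. Don't replace bFGF with PDGF-AA, which favors the wrong population.

The support for this is limited and comes from rat, so pilot it in mouse. Restain a spare well, aiming for zero neurons in 300 cells. Also check that parallel cultures can make oligodendrocytes and astrocytes but no neurons, using unsorted cells as a positive control. Your qPCR will then describe expanded cells, whose metabolism may differ from that in the embryo.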